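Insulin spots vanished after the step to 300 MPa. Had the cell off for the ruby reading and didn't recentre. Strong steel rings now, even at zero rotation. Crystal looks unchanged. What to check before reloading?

The beam is most likely hitting the gasket because the cell shifted on remounting. That explains both the steel rings and the missing spots, so keep it loaded and at pressure.

1. Check that the cell is seated properly, in its original orientation.
2. Inspect the gasket hole against your loading image. If it has shrunk or drifted, or the crystal has moved to the edge, you will need a new aiming point.
3. Scan the cell horizontally and vertically with an attenuated beam, and centre on the transmission plateau of the hole.
4. Repeat at about plus and minus 10 to 15 degrees to put the chamber on the rotation axis. Optical focus alone misleads because the diamond refracts.
5. Move onto the crystal and take a still at zero, or run a low-dose raster. If rings persist, reduce the beam size. If they appear only on rotation, recheck the depth and narrow the sweep.

If the rings disappear but several positions definitely on the crystal give no spots, suspect real loss of order, which can be invisible optically. Return to the last good pressure, wait 10 to 15 minutes, recentre and retest. Reload only if that fails or the gasket is closing on the crystal, then approach 300 MPa in smaller steps. If order is lost there again, try holding a fresh crystal overnight at about two-thirds of that pressure before climbing, which may help if a slow conformational transition is responsible.

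Recentre after every ruby reading from now on.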